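A biochemist tracing lipid synthesis with labelled galactose would naturally cut back glucose, to avoid diluting the label. In fibroblasts, this reportedly gives much less labelling, probably because the cells need glucose for energy and building blocks. They look like poor lipid makers.

A worm geneticist adds auxin to plates to destroy a tagged protein. High doses from ethanol stocks can also, for unknown reasons, thin the bacteria that the worms eat, so hunger may pass for an effect of protein loss. In both cases, a change made for another purpose also changes the diet.

**Exercise**

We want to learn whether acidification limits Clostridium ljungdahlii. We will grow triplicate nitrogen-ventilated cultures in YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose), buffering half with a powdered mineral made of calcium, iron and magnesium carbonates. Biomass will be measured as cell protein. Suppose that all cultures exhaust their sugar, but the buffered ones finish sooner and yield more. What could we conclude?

**Solution**

The treatment brings in substances that the controls get only incidentally. If controls lack one of them, better feeding masquerades as the intended effect. Like the auxin, the mineral may do two jobs, although here it would be the controls that go hungry, so they need the supplement. We could credit pH with a gain due to dissolved metal, and cannot yet conclude that acid limits growth.

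Plain YTF is in fact iron-limited for this organism, even though the fructose all disappears. Add 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate, to both groups, and keep a plain reference. Iron alone should roughly halve the batch time. Sample sugar frequently, and attribute a remaining benefit to buffering only if further iron fails to reproduce it.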